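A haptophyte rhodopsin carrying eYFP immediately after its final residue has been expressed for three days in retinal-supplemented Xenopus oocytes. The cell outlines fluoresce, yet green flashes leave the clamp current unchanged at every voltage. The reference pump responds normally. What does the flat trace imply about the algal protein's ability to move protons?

Photocurrent is I = Nqr, for N surface molecules moving charge q per cycle at rate r. Fluorescence roughly reflects N, but a C-terminal tag, however small, can drive r toward zero. Removing it may restore r while N remains too low.

Both factors therefore need testing. In one batch, record the untagged protein and a version with an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Evidence for this rescue is narrow, but without that comparison the flat trace leaves pumping undetermined.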